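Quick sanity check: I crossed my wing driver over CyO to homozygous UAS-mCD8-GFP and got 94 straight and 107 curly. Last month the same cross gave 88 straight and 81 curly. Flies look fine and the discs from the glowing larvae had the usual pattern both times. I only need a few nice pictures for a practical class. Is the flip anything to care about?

No, that is ordinary sampling noise. You expect half straight and half curly, and with about 200 flies, either class will routinely land anywhere between roughly 43% and 57%. Your straight-winged fractions were 47% and 52%, and together the crosses give 182 straight to 188 curly. With healthy flies and the usual pattern, you can go ahead and take your pictures.

Pick glowing wandering third instar larvae from an uncrowded vial, since they give large discs that are easy to handle. Dissect in PBS, fix in 4% formaldehyde for about 20 minutes at room temperature, and wash three times in PBS with 0.1% Triton X-100. Adding DAPI to one wash lets the students see the whole disc around the GFP domain. The native GFP is usually bright enough without an antibody.

Leave the discs attached to the inverted front half of the larva until mounting so you don't lose them in the washes. Mount about ten in antifade medium, with a thin spacer to avoid squashing them, and photograph the flattest few with a 10x or 20x objective. A shot of a glowing larva beside a dark sibling also makes a nice illustration of the 1:1 segregation for the class.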